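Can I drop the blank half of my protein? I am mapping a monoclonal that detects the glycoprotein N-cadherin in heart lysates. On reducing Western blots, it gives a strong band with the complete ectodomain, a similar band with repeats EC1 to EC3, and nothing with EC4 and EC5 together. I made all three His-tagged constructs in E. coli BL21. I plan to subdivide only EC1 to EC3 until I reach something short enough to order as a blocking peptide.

Yes, follow the positive half.

Discarding a blank fragment is risky when an antibody depends on glycans, or when construct boundaries might alter what a folded protein exposes. A large piece can then be negative while a domain inside it binds well. In that situation you would test every domain and, for a glycan-reactive antibody, mutate every glycosylation site in the positive one.

Your constructs, however, came from BL21, which does not add N-linked glycans. The antibody binds the complete ectodomain strongly without them, and does so after SDS and reduction. You are following a linear peptide epitope in unfolded material, which suits ordinary subdivision.

1. Probe a duplicate blot for the His tag. Check that the negative construct is the expected size and transferred in a similar molar amount to the others.

2. Express EC1, EC2 and EC3 in the same strain, extending the boundaries so that neighbors overlap by about 20 residues. The overlap protects against cutting through the epitope.

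3. Blot equal molar amounts under the same reducing conditions. Include the complete ectodomain, an empty-vector lysate and a strip exposed only to secondary antibody.

4. Cover the positive repeat with 15-residue peptides offset by about four residues, and test them for binding. If two neighboring constructs were positive, start with their overlap. The stretch shared by the reactive peptides is your candidate epitope.

5. Preincubate the antibody with increasing amounts of the best peptide, using a scrambled peptide as the control. Probe both the ectodomain and the heart lysate. The specific peptide should suppress the band while the control leaves it intact.

6. If you want to confirm the location independently, delete that stretch from the bacterial ectodomain and check that antibody binding disappears while the tag signal remains.

You have no reason here to make EC4 and EC5 separately or to build glycosylation mutants.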